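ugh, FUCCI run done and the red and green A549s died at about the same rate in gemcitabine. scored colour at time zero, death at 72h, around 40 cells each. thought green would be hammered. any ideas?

Your red cells probably didn't stay red. A549s cycle in roughly a day, so most G1 cells would have entered S phase with gemcitabine still around. If you have the intervening frames, check whether red cells turned green before dying, and compare time to death.

Green also includes G2 cells, which have finished replicating and escape the first hit. And 40 cells per group leaves roughly 20 percentage points of uncertainty on the difference.

Next time, try a 2 to 4 hour pulse across several doses, wash out, and follow 150 or more cells per colour in each of three runs. A brief EdU pulse in a sister well shows how many greens are in S.

Gemcitabine metabolites linger after washout, so if the colours still match, hold cells in G1 with 1 µM palbociclib as a protected control.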